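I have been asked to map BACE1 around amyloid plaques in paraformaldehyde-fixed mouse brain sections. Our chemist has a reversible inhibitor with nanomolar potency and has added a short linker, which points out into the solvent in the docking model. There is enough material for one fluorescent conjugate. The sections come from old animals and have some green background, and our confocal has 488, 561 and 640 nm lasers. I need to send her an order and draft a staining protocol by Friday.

The usual move would be to order Alexa647 to escape the background, but that assumes the dye has no say in binding. It is about as big as our inhibitor, so even on an exposed linker it is part of the ligand. A cyanine conjugate can be a hundredfold less potent than a rhodamine one, and may stain live overexpressing cells yet fail after fixation. A quiet channel is useless if nothing binds.

I will ask for Alexa488, a sulfonated rhodamine. That preference rests on little evidence, so I will assay the conjugate beside the parent inhibitor, with probe-only wells to catch dye fluorescence in the readout.

Then I can estimate occupancy as c/(c + Kd), where c is free probe and IC50 stands in roughly for Kd. At 100 nM, a Kd of 5 nM would fill 95% of sites, while 500 nM would fill 17% before washing.

I will pilot 100 to 300 nM for 15 minutes at room temperature on fixed and unfixed cells, then titrate on our actual sections. The signal must vanish in knockout tissue and after preincubation with 2 µM unlabeled inhibitor.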